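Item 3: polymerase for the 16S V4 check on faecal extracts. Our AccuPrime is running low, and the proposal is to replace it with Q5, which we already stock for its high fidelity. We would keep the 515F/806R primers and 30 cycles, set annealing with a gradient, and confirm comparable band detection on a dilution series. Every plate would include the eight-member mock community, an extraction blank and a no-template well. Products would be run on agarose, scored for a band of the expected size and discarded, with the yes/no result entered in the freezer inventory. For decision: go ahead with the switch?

A band on agarose shows that a reaction made enough DNA of about the expected length to be seen. The inventory entry will take that to mean that the extract contains amplifiable 16S template. The connection holds if the enzyme works with these primers, the product comes from the sample, and the new reaction detects roughly what the old one did.

Primer compatibility is a reasonable question for a proofreading enzyme, since Q5 copes poorly with uracil or inosine. Standard 515F and 806R use mixtures of ordinary bases at their degenerate positions, so that limitation does not apply. Q5 and its buffer can also shift the best annealing temperature, but the proposed gradient settles that directly.

The origin of the product is covered on every plate. Thirty cycles can reveal bacterial DNA in reagents, and a different enzyme may bring a different background, but the no-template well and extraction blank would show contamination strong enough to give a band. The mock community distinguishes a failed master mix or cycling run from a set of negative extracts.

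Equivalent detection is the step that cannot be inferred from Q5's fidelity. Polymerases differ in sensitivity and in their tolerance of faecal inhibitors, so a marginal extract could change from yes to no. The dilution series already compares band detection, however, and faecal extracts are generally rich in bacterial template. Occasional inhibition is a limitation of the existing screen too, and nothing stated suggests unusually difficult samples.

Changing polymerase can also alter the relative amplification of taxa, the frequency of chimeras and the pattern of sequence errors. These effects would matter if the products were sequenced and compared with earlier AccuPrime data. Here they are discarded after scoring, and a band of the correct size earns the same entry whichever organisms contributed most. Higher fidelity brings little benefit for the same reason, but having the enzyme in stock is sufficient justification.

The switch to Q5 should be approved with the validation already proposed.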